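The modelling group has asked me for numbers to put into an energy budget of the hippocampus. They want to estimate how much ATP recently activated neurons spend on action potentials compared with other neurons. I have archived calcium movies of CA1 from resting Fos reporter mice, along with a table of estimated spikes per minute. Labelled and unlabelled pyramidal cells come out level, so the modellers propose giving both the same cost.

That would probably undercharge the labelled cells. Fos-induced CA1 neurons in slices show smaller transients for each action potential, even though their decay times and intrinsic excitability look ordinary. Level estimates from common settings thus hint at more spikes, or differently patterned ones. The evidence is slim and offers no portable correction, so I need current clamp plus imaging with our indicator to measure g, the labelled-to-unlabelled ratio of integrated signal per spike. Given equal integrated signals per second and near-linear responses, the modellers should use a firing ratio of 1/g.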